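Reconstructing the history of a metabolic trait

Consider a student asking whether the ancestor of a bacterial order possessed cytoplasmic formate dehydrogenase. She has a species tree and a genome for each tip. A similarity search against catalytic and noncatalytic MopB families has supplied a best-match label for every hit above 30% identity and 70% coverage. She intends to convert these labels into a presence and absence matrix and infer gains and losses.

An ancestral reconstruction inherits the errors at its tips. Here the main danger is Nqo3/NuoG, a cofactor-less relative of formate dehydrogenase in complex I. Overall similarity can place it in the catalytic family even when its own family is available as a match. An inherited respiratory complex may then look like an ancient capacity for formate metabolism.

The matrix must therefore rest on the metal ligand of each sequence, irrespective of search score. Full genes are translated with selenocysteine preserved and aligned with characterized representatives of both families. A known structure distinguishes the ligand column from the iron-sulfur cysteines. Sequences bearing cysteine or selenocysteine there are accepted, those clearly lacking it are removed, and the rest remain unresolved. A gene tree and adjacent genes provide corroboration.

A tip is scored as present when it has at least one accepted sequence. The reconstruction is then run with and without unresolved candidates. An ancestral state that changes between runs is uncertain, and even a stable one does not establish substrate or reaction direction.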